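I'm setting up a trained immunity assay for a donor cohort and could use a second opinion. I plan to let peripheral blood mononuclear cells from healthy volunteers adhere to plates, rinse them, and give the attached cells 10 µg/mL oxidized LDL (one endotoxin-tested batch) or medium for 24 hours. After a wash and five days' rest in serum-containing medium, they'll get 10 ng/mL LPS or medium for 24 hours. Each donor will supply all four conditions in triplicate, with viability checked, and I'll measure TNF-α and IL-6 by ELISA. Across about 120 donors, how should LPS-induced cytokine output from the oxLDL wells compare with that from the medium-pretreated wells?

Let's imagine we finish all 120 donors with good viability and quiet unstimulated wells, yet get a misleading comparison. What could those controls have missed?

We can start with the cells. Monocytes are only roughly 10 to 20% of the mononuclear fraction, so could leftover lymphocytes hide the priming? Adherence and rinsing enrich for monocytes, and the later wash and medium changes remove more loose cells. The remaining lymphocytes make little TNF-α or IL-6 in response to LPS, and both arms start with the same donor's mixture. To erase the effect, they would have to suppress the oxLDL wells selectively across much of the cohort. They are much more likely just to add some scatter between donors.

Next we have cell number, since percentage viability doesn't tell us how many cells remain attached. If oxLDL changed retention, output per well would shift. It would take about twice as many cells to mimic a doubling, or substantial loss to cancel one, and neither is likely after a day at this low dose. A cell count or DNA stain would help if we want to make a per-cell claim.

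Finally, contaminating endotoxin could induce tolerance and reverse the result while leaving the cells healthy. But we have a single tested batch, so provided its level was negligible, that explanation has little support. The dose, 24-hour exposure and five-day rest are well suited to letting acute activation subside while the metabolic and chromatin changes persist.

We should expect the oxLDL-pretreated wells to release more TNF-α and IL-6 after LPS than the medium-pretreated wells, as a rough estimate 1.5 to 2 times as much on average. Donors will vary widely, and some will show little or no increase, but the paired comparison across 120 should be clear. Wells without LPS should stay near baseline in both arms.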